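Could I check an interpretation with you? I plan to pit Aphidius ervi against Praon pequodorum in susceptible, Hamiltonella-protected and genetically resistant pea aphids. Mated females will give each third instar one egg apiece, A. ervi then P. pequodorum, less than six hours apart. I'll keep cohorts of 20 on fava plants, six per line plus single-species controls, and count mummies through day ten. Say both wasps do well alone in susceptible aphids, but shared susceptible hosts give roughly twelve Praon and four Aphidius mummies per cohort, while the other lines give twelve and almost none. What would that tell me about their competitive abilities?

I start with what a mummy records: which wasp survived long enough to kill the aphid and spin a cocoon. Identification should be easy, because Praon spins beneath the emptied aphid and Aphidius inside it. But a missing Aphidius mummy looks the same whether the rival killed it, the host killed it or no egg was laid.

Could something other than competition give twelve to four in susceptible aphids? Some stings will deliver no egg, and slow developers could miss day ten. Yet either would have to remove most of the expected Aphidius, and the single-species controls, handled and counted alike, do well. With sixteen of twenty shared hosts mummified, there is little room for hidden winners anyway. If the wasps were evenly matched, I would expect about eight of each. Aphidius also goes first, so a head start cannot explain Praon's lead, and a few hours is short beside the days their eggs need to hatch.

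Now I imagine the other two lines with no competition at all. Hamiltonella and the aphid's own resistance can each kill A. ervi early in development while leaving P. pequodorum largely unaffected. That alone would give plenty of Praon and almost no Aphidius, so I would compare those counts with each wasp alone on the same line. Praon also stays at twelve, so its larger share comes entirely from the loss of Aphidius, with no detectable gain from having its rival disabled.

I would conclude that P. pequodorum is the stronger competitor inside susceptible hosts, taking about three quarters of the mummies despite arriving second. In the defended lines, its near monopoly most likely reflects host resistance selectively removing A. ervi, which the A. ervi-only controls should confirm, and gives no evidence that Praon fights better there. This applies to the order and interval tested, and leaves open which adult is better at finding and attacking hosts.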